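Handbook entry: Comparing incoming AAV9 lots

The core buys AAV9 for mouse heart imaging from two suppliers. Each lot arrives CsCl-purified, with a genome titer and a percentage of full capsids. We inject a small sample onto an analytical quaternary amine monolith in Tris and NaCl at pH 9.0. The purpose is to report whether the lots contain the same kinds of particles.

This mobile phase contains no magnesium, so full capsids with exposed VP1 N-termini, which CsCl retains, may hide within the main peak.

1. Compare 2, 5, and 10 mM MgCl₂ in both buffers, because magnesium governs their separation. For AAV9, 2 mM can suffice on a high-resolution monolith, but check your column.
2. Compare lots under whichever condition best resolves a late peak, since unresolved traces can match misleadingly.
3. Probe intact late particles with an antibody against the VP1-unique region, because retention alone cannot identify them. Do not report them as less potent, which is unestablished for AAV9.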